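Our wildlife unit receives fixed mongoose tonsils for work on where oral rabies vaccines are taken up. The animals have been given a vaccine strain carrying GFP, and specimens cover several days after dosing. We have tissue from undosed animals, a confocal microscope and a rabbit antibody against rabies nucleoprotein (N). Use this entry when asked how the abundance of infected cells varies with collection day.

Compare antigen and reporter across the whole time course before settling on a marker. In fox tonsils, they agree on day 1, but N subsequently builds up and some strongly labelled cells have no detectable GFP. That evidence is slight and may not transfer to mongooses, so collect the data in a way that tests it.

1. Section at about 150 µm and sample at regular intervals. Protect the epithelial surface, since small foci there are easily lost.
2. Label with anti-N, an Alexa 568 secondary and Hoechst, leaving the green channel free. Test any clearing reagent for GFP quenching, which could imitate biological loss.
3. Map foci by N in overview mosaics. Fields chosen for being green would make agreement look better than it is.
4. Record separate 405, 488 and 561 nm scans to limit bleed-through, at a resolution that shows inclusions.
5. Identify infected cells by a nucleus and cytoplasmic N above the background of undosed and secondary-only controls. **Do not require GFP as confirmation**, because any late loss of reporter would then read as disappearance of cells.
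6. Assign GFP status last, listing double-positive, N-only and GFP-only totals for each animal. Review N-only objects for inclusions, debris and phagosomal staining, and GFP-only objects for autofluorescence or incomplete antibody penetration, since artefacts also cause disagreement.
7. Sum the two N-positive classes and divide by all tissue volume searched. Blank regions belong in the denominator because they are part of the sample.
8. Plot N density, GFP density and the proportion of N-positive cells lacking GFP by day. If that proportion grows, retain N as the defining marker. Agreement on the first day alone cannot validate GFP.

Seek separate evidence before calling the infection productive, as antigen can remain afterward. Do not infer vaccine failure from blank tonsils, because some species seroconvert with little or no staining there.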